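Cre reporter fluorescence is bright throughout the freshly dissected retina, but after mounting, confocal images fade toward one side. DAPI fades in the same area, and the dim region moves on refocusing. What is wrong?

The retina is most likely tilted or not lying flat, so your thin optical section passes out of the tissue on one side. DAPI doesn't depend on Cre, so this isn't mosaic recombination, and bleaching or poor staining would stay put when you refocus.

To confirm, take a z-stack from above the highest part of the tissue to below the lowest, in 2 µm steps, and look at the side view. You should see a sloping or wavy retina, with a much more even maximum projection. Then work out where the slope comes from:

- A steady slope often means the slide isn't seated level. Check for dried mountant, nail polish or a label under one end, and reseat both the slide and the stage insert. If a known flat slide shows the same fade, the holder is responsible.
- Waves or a lifted edge mean the tissue is curling or sitting on debris. Remount with deeper relieving cuts, remove leftover vitreous, and spread the petals ganglion cell side up with a fine brush. Wick away the PBS before adding mountant. Stubborn retinas flatten well on a piece of black membrane filter.
- A slope confined to this slide, even after reseating, suggests a wedged coverslip. Remount with equal spacers on both sides, roughly the thickness of the retina, and just enough medium to fill the gap, so the tissue neither floats nor gets crushed.

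If the slope is mild, you needn't remount. Collect stacks deep enough to include your layer everywhere, or use a focus map for tile scans. For counting, follow the layer through the stack, since a full projection mixes cells from different depths. For intensity measurements, compare at the same depth below the tissue surface.

Should one side remain dim even at its best focus, clean the coverslip and objective, reapply any immersion fluid, and look for a bubble or overlying vitreous there.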